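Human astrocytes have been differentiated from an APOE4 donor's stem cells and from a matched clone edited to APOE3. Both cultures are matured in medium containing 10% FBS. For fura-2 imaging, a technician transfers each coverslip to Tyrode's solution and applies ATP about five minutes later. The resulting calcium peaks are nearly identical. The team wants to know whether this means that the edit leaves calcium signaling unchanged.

Let P be the peak rise in background-subtracted F340/F380. Write its value in serum as S, and the change caused by serum removal as W. In Tyrode's solution, P = S + W, so the measured genotype difference is

P4 − P3 = (S4 − S3) + (W4 − W3).

A zero can therefore mean that two terms cancel. In immortalized astrocytes, S4 is roughly 2.5 × S3, W4 is near zero, and W3 approaches 1.5 × S3 within 2-5 minutes. Cancellation is essentially complete, and hurrying is no protection.

To isolate S4 − S3, make W zero. Keep 10% FBS in the washes, the 20-30 minute rest after loading, the bath and the 100 µM ATP solution. To obtain each W, record sister coverslips after five serum-free minutes and subtract S. Test W4 − W3 as the genotype-by-medium interaction across at least three independent cultures.

These magnitudes rest on one immortalized pair and may not transfer to stem-cell-derived astrocytes. Before choosing a bath, test both, check reversal after five minutes back in serum, try another lot and account for donor sex.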